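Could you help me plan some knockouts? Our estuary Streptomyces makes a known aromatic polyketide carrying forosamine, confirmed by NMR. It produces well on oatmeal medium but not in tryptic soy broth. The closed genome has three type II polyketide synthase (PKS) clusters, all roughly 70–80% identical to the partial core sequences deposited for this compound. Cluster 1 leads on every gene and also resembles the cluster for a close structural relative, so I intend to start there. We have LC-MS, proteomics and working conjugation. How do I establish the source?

Locate the forosamine genes before choosing a knockout. Search the entire genome with tblastn, using the spinosyn proteins SpnO, SpnN, SpnQ, SpnR and SpnS. Look for full-length hits grouped together near a glycosyltransferase, and discount weak, scattered ones.

Your ranking provides only a shortlist, because core genes record ancestry more than final structure. The producer can trail on all of them and have no database hit to a structural relative. Once you have found the sugar genes, proceed as follows.

1. Provisionally assign the entire molecule to the cluster that holds them alongside a complete minimal PKS, meaning ketosynthase, chain length factor and acyl carrier protein. If that is cluster 2 or 3, do not retain cluster 1 as the backbone supplier. Propose cooperation only if a necessary function is missing or experiments require it. If nothing separates the candidates, record the origin as unresolved.

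2. Compare proteins from all three clusters between your two media. The producer's should rise with the compound. For silent clusters, overexpress SARP family activators in several media, alongside an empty-vector control.

3. Inactivate the ketosynthase or chain length factor of the cluster that tracks production. Confirm that the compound disappears and that complementation restores it.

4. Express that entire cluster in another host, with and without an activator. It may stay silent unaided, so an empty extract does not show that a second cluster is needed.

Throughout, also track mycothiol-derived N-acetylcysteine adducts at the parent mass plus 163.03 Da, or plus 161.01 Da after oxidation. The genes forming them can lie elsewhere, so leave this modification out of your gene search.

The evidence for this approach is narrow and other laboratories report mixed results, so it may not suit every strain. Let your own knockout and complementation decide the assignment.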